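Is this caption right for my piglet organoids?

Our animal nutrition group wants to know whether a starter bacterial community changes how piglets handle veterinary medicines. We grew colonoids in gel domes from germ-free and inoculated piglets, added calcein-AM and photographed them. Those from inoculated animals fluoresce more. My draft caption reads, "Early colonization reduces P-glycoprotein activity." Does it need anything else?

Best answer: Change it to "Colonoids from inoculated piglets were brighter; this assay cannot separate dye hydrolysis from efflux." Esterases generate the fluorescence, and colonization can boost gut carboxylesterases together with P-glycoprotein, so extra signal is compatible with extra pumping. Apical-in colonoids also export into their own cavity, inside your photograph. Activity could have moved either way.

Induction is only a possibility in your pigs, so check lysate hydrolysis rates per unit protein. To compare pumping, measure tariquidar-sensitive rhodamine 123 transport in both directions across intact monolayers from each piglet.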